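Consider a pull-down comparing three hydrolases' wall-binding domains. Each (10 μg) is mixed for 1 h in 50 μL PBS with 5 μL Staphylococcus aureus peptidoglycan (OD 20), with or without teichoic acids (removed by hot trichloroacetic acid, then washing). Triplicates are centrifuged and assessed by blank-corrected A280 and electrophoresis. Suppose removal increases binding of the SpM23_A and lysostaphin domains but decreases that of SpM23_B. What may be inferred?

Each domain starts at about 0.18 mg/mL and can remain dissolved, bind the wall, stick to the tube or precipitate. Binding is inferred from what leaves the supernatant and appears in the pellet. At this concentration, a typical domain gives an A280 of roughly a few tenths per centimetre, so substantial depletion is measurable. Wall fragments can add absorbance or scatter, but matched blanks address that, and electrophoresis independently follows the protein itself. Tube losses and spontaneous precipitation should be similar for a given domain with either preparation.

Nonspecific sticking or trapping in the pellet could imitate binding. However, a 5 μL addition of dilute wall suspension makes a tiny pellet that holds little liquid. More importantly, a generally stickier preparation, or unequal wall recovery after extraction, would move all three domains in the same direction. Neither explains two increasing while the third decreases. Charge-dependent attraction could differ between domains, but that would be a real property of their interaction with the wall.

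The wall itself also passes through hot acid, which releases teichoic acids but can remove other labile substituents and cause some peptidoglycan damage. Washing removes the acid and released material, and PBS buffers any trace remaining. To overturn the interpretation, collateral changes would have to outweigh the loss of a major anionic wall polymer and act in opposite directions on different domains. This is unlikely, particularly since increased lysostaphin-domain binding indicates that its pentaglycine target survives.

The reasonable inference is therefore that teichoic acids hinder binding of the SpM23_A and lysostaphin domains, probably by limiting access to peptidoglycan, while favouring binding of the SpM23_B domain. The experiment does not distinguish specific recognition of teichoic acid by SpM23_B from electrostatic attraction, and it establishes relative binding in PBS without giving affinities or lytic activities.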